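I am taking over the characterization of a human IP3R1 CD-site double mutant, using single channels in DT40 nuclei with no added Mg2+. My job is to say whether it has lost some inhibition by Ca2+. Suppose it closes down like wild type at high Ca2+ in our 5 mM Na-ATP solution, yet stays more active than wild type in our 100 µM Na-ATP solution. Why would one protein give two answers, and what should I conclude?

That is how this mutant is known to behave. Its inhibition is weakened, and 5 mM Na-ATP hides the weakness. At 100 µM ATP it separates from wild type once Ca2+ exceeds 10 µM. I would have no reason to discard either set of records.

The reason for the hiding is unsettled. Free ATP does adjust the receptor's Ca2+ sensitivity, and 5 mM might saturate that regulation. But millimolar Na-ATP changes other things too, including the amount of salt, and one of those could be responsible. Comparing the two solutions cannot separate these explanations. Fortunately, reducing Na-ATP works whichever is right.

Could I stay at high ATP and push harder with IP3? No, the double mutant still looks normal with 10 µM in place of 1 µM.

So my answer has to rest on 100 µM Na-ATP, 1 µM IP3 and no added Mg2+, which sacrifices little peak activity. I will run 5 mM alongside it, with wild type and mutant in both.

Next I need the right Ca2+ range. Dropping ATP moves the peak from below 1 µM to around 1–10 µM, so stopping at 10 µM would miss the part I care about. I will follow wild type up, over and down each curve, from tens of nanomolar to 100 µM or more. Because ATP binds Ca2+, I will work out the free concentration separately for each buffer and confirm it by measurement.

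Then I will overlay the genotypes, one plot per ATP level. A similar rise and peak followed by higher mutant open probability means weaker inhibition. If neither plot shows separation, I will say only that I detected no defect in these solutions. If only the low-ATP plot does, I will present both and report weakened inhibition that is masked at 5 mM Na-ATP.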